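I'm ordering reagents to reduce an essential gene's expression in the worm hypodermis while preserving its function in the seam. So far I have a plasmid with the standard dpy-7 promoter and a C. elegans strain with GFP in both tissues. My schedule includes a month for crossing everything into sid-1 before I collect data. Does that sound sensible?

Postpone the crosses and change the promoter. Standard dpy-7 is weakly active in dividing seam cells, so drive an intron-spaced hairpin with the hypodermis-specific dpy-7syn1. This design can silence strongly while visibly sparing the seam, even with RNA transport intact.

Experience elsewhere is mixed, and slight seam knockdown isn't excluded, so try a GFP hairpin first. Image carriers using each tissue's exposure from non-carrier siblings, expecting only the hypodermis to fade. Bring in sid-1 if the seam fades too. Recovery there indicates transport, and continued silencing suggests leakage.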